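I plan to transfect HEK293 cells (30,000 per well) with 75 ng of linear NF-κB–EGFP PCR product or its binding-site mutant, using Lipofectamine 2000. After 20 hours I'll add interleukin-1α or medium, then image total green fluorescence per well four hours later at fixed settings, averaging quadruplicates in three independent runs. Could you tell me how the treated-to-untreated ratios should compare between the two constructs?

I picture a cell taking up lipid–DNA complexes over the first few hours, with some DNA reaching the nucleus, especially during division. Exonucleases will remove part of the linear product, but enough should remain at 20 hours to be transcribed. Could the transfection already have switched NF-κB on? It would need to nearly saturate the pathway to hide induction, and HEK293 cells sense foreign DNA poorly, so I expect only modest background.

When interleukin-1α arrives, the cell's endogenous receptors trigger IκB destruction, and NF-κB enters the nucleus within about half an hour. Transcription, translation and EGFP maturation take roughly another hour or two. At four hours the cell should therefore be accumulating new fluorescence, which persists even if signalling has subsided. EGFP made overnight will dilute the fold change, but is unlikely to conceal such a strong stimulus.

I also wonder about unequal DNA uptake without an internal standard. Uptake is largely finished before treatment, so it should not favour the cytokine wells, and differences between the two DNA preparations largely cancel within each ratio. Well-to-well variation of roughly 10–30%, averaged over quadruplicates and three runs, is too small to mimic or erase a severalfold response.

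I expect the intact reporter to give a treated-to-untreated ratio clearly above one, roughly twofold to severalfold, while the binding-site mutant stays near one. I would subtract the fluorescence of untransfected wells first, since background pulls both ratios towards one.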